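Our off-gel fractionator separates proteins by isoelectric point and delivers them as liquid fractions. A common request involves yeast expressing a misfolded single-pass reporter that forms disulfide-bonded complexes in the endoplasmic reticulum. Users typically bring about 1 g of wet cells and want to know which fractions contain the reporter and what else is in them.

1. Lyse without detergent and preclear at 800 × g for 5 minutes. Harder spins can remove the complexes.
2. Pellet membranes at 16,000 × g for 45 minutes at 4°C, and **rinse only in detergent-free buffer, if at all**. This step matters most. An inclusion-body wash with Triton X-100 can enlarge the complexes beyond what focusing solution dissolves, and this instrument needs dissolved protein just as a 2D gel does.
3. Mix the drained membranes in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. DTT breaks the cross-links, and CHAPS is acceptable in this mixture.
4. Repeat the spin at 20°C to remove particles, keeping both fractions.
5. Boil the sediment in 4% SDS with DTT and immunoblot equal proportions of both. The supernatant's share of the signal is your recovery. Check every new reporter, since supporting evidence is scant.
6. Dilute the extract into the instrument's running solution with ampholytes. If a Triton-treated sample will not dissolve, prepare fresh membranes, because focusing cannot recover what was never loaded.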